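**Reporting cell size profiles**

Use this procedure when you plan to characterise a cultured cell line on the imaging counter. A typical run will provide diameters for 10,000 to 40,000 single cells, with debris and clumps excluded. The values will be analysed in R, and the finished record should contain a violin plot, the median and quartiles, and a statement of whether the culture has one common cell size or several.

1. Export the diameters without rounding and store them as `x`. Rounding creates ties that can distort the test below.

2. Use default `vioplot` only for the median and quartiles. Its inner box is sound, but its outline shows one bulge for two equal Gaussian groups about 2.5 within-group standard deviations (SD) apart, even at our cell counts. Oversmoothing is only the probable cause, so do not settle for a narrower bandwidth.

3. Always run Hartigan's dip test, `diptest::dip.test(x)`, and make a second plot with `DataVisualizations::MDplot(x)` or ggplot2's `geom_violin`. This step matters most, because all three resolve large, equal Gaussian groups from around 2.5 SD. Do it for sparse runs and for skewed or unequal groups too, although that threshold is not established for them.

4. Avoid default histograms, bean plots and ridgeline plots as the second view. They can put false peaks into uniform data, as can seaborn violins to a degree.

5. Compare the outline with `quantile(x)` and `range(x)` to confirm that it lies where the cells do. Discount minor ripples, which even `MDplot` may exaggerate.

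6. If test and plot disagree, generate uniform, single-Gaussian and two-Gaussian samples matching your cell count, with the pairs 2 to 3 SD apart. Apply the same functions to about 100 repeats of each setting. Tally missed and false modes to learn which method to believe for those shapes and how small a separation you could find.

7. If neither method indicates several modes, record "no evidence of multimodality". Do not write "unimodal" or "one population", since close modes can escape detection and equal Gaussian groups under 2 SD apart form only one peak.

8. If the p-value is small and the second plot has several peaks, overrule any single bulge from `vioplot`. File the second plot and record the culture's size distribution as multimodal, giving the names of the test and plotting function.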